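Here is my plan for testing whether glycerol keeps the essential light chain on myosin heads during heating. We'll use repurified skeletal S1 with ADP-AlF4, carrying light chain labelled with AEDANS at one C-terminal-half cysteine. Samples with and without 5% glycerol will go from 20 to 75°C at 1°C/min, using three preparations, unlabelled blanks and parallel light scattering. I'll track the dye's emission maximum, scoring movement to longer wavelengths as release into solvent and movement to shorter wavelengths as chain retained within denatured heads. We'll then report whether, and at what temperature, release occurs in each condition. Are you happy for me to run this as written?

What does AEDANS actually report? It senses the polarity and mobility of its immediate surroundings. It can't tell me which protein provides them. The scoring therefore needs a released chain to leave its dye more exposed.

Are there simpler problems first? Glycerol at 5% should shift the spectrum only slightly. Repurification should remove most free dye and unbound chain. Unlabelled blanks help with scattered light. None of these worries me much.

So must release give a red shift? I don't think so. The essential light chain is a relative of calmodulin. Its C-terminal lobe grips the heavy chain through a hydrophobic surface. Once free, that lobe could close around the dye or associate with other light chains. Either could bury the label. A released chain could then shift blue and be scored as retained.

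Can the opposite error happen? Yes, a chain could unfold while still trapped in an aggregate. Its dye could become wetter and be scored as released.

Would scattering settle it? It tells me when aggregates form, but not whether they contain light chain. ADP-AlF4 stabilizes the motor domain, which may help separate transitions. It still doesn't identify them. Three preparations would just repeat the same ambiguity.

I'm confident that shift direction alone can't establish release, though I can't say which way this label will move. So I wouldn't run it with that scoring rule. Keep the ramp, but base the release call on physical separation. Take aliquots along it, spin out aggregates, and use size exclusion on the supernatant to distinguish free chain from soluble S1. Rebinding during cooling makes this a minimum estimate. Also heat labelled light chain alone, with and without glycerol, to learn what the free chain's spectrum looks like.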